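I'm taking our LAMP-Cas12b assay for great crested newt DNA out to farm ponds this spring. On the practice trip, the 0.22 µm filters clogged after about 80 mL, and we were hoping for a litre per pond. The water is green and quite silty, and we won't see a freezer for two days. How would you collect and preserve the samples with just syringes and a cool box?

I'd switch to enclosed, high-area filters of about 0.8 µm with a built-in glass fibre prefilter, and preserve them in Longmire's buffer, which needs no freezer. Much of the newt DNA is in cells or on particles, so the extra volume usually outweighs what the larger pores miss.

1. Collect 20 subsamples of 50 to 100 mL around the margin, favouring egg-laying vegetation. Stay out of the water and avoid stirring the bottom.
2. Pool and mix them, then let the silt settle for ten minutes in the shade.
3. Filter from the top with a 50 mL Luer-lock syringe. A caulking gun adapted to hold it will save your hands.
4. Change filters when flow falls to drips, allowing up to three per pond, and record the volumes. I'd accept 300 to 500 mL from a bad pond. If you use separate prefilters, preserve those too, as they hold DNA.
5. Push air through, fill each capsule with buffer, cap both ends and bag it. Keep them shaded but off the ice packs, because the SDS precipitates in the cold. Gentle warming redissolves it.
6. Use fresh gloves and kit per pond, filter a bottled-water blank each day, and disinfect boots between ponds.

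Molecular-grade ethanol is a good alternative preservative. For unfilterable ponds, add 15 mL of water to each of six tubes containing 33.5 mL ethanol and 1.5 mL of 3 M sodium acetate, and keep them in the cool box. That samples only 90 mL, but it is the established UK newt method.

Back at the lab, extract the buffer as well as the filter, include inhibitor removal, and spike an aliquot of each extract with target before trusting a negative. Try the new filters on your worst pond before buying in bulk. If the results are for planning or licensing in England, you'll need Natural England's accepted sampling and qPCR protocol, between 15 April and 30 June.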